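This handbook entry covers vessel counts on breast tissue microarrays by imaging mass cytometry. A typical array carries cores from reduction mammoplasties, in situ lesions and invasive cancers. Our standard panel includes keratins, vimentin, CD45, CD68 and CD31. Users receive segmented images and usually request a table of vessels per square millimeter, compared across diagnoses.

1. **Add CD36 on its own metal channel.** Most normal lobular capillaries may carry CD36 with no detectable CD31 or von Willebrand factor. Cancer vessels usually carry CD31 and lack CD36, so the standard panel can selectively undercount normal cores.
2. **Run test cores first.** Laboratories disagree about this pattern, so confirm it here. Titrate CD31 on lobular capillaries, because large vessels give false reassurance.
3. **Verify CD36-only profiles.** Adipocytes also stain and must be masked. Seek laminin sheaths, single-file erythrocytes and continuity with CD31-positive vessels, using adjacent sections if needed.
4. **Choose ablation regions by histology.** CD31-rich regions can miss capillary beds. Analyze intralobular, interlobular and tumor stroma separately, since their vascularity differs.
5. **Count vessels positive for either marker once, then divide by area.** Merge pericytes into their vessels to prevent double counting, and use vimentin to help reject CD31-positive plasma cells.
6. **Tabulate CD36-only, CD31-only and double-positive shares at several thresholds.** The first share shows how much CD31 misses in each diagnosis.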